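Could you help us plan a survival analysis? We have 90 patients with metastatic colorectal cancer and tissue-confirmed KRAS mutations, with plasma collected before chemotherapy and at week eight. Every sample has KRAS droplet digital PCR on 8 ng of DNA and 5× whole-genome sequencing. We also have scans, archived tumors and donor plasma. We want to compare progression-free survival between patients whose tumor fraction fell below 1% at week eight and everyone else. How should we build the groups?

The standard approach puts every KRAS-negative patient below 1% and sorts the rest by ichorCNA, but both moves can misassign people. An undetected driver does not limit how much tumor DNA is circulating. Meanwhile, ichorCNA may hover near 5% in good responders, even at 6× with low-purity settings. In many cohorts it instead sinks below 3% or to zero while tumor DNA remains. Settle the groups as follows before looking at survival.

1. Establish this cohort's floor. Analyze donors left out of the normal panel alongside patient samples with independently verified low burden, which may read several points higher. This determines which estimates you can use.
2. Check agreement with KRAS in each quartile of positive allele fractions. Estimates that stay flat as KRAS falls are unquantifiable. Neither these nor zeros can place someone relative to 1%.
3. Provisionally assign KRAS-negative patients far above the floor to the higher group. Have a colleague outside the survival analysis compare their profiles with tumor and baseline plasma, using clinical information only through week eight. At 8 ng, the probability of sampling no mutant copies is about exp(−300 × 8 × expected allele fraction), which is negligible at such burdens. How often true misses occur is uncertain.
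4. Estimate the low samples with fragment information. Derive GC-corrected ratios of 100–150 bp to 151–220 bp fragments per 5 Mb bin. Fit a random forest to KRAS allele fraction using the two leading principal components, arm aneuploidy summaries and weights from a normal mixture of fragment lengths. Your cutoff corresponds to about 0.5% on its output, assuming diploid heterozygous mutations.
5. Validate with both draws from each patient withheld together, and examine errors near the cutoff. Expect only moderate agreement there. If it is inadequate, keep an indeterminate group or raise the cutoff.

Then compare survival from week eight among patients still progression-free, and repeat the analysis without the discordant cases.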